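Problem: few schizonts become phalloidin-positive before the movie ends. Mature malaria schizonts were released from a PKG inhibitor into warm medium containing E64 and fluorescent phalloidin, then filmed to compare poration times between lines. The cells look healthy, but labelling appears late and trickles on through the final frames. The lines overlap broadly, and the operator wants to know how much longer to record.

Times recorded in E64 can include a delay caused by the drug itself. Vacuole rupture and poration still happen, but may take roughly double the time and vary more. Longer movies would preserve that bias, and overlapping lines may still differ when untreated.

To fix this, repeat without E64. Give each line a matched 4–6 hours in 1 µM compound 2, wash into 37°C medium with phalloidin, and time from washout. Begin imaging at a fixed point within about 4.5 minutes, continue to about 30, and set future windows from that distribution. Image quickly enough to catch poration, or give host rupture as its upper bound. Count cells already ruptured as events at or before the first frame, and state how many never rupture.

Reserve E64 for a separate arm testing whether poration occurs or a phenotype requires cysteine proteases. Do not halve the old values, because the delay is inconsistent between laboratories. Masking is less certain still. Verify both by running your lines with and without E64 in independent experiments.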